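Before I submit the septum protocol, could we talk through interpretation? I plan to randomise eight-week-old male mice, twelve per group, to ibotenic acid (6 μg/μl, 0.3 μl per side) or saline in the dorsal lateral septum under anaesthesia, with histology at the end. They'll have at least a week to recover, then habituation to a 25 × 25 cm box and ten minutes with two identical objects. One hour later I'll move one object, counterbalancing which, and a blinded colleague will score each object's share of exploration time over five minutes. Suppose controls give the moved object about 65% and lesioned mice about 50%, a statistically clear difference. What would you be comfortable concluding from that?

Chance is 50%, so your controls noticed the move and the lesioned mice showed no sign of doing so. Saline injection accounts for the surgery, counterbalancing deals with a favourite object or side, and randomisation and blinding cover allocation and scoring.

My first thought is that septal lesions can alter activity and anxiety. Could that erase the preference? Your measure is a share, so exploring both objects somewhat more or less wouldn't itself pull 65% down to 50%. The mice would have to explore so little that they never learned the layout, or specifically lose interest in change. After a week's recovery and habituation, ten minutes in a small box gives them ample opportunity to learn it. I'd report total exploration in both phases, which will show whether they took that opportunity.

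As for anatomy, ibotenate kills local neurons while largely sparing passing fibres, and your histology will define the damaged area. Because the lesion is present throughout, you can't separate encoding from retention or retrieval, and this task alone doesn't say whether recognition of the objects themselves is spared.

With lesions on target and ordinary amounts of exploration, I'd be comfortable concluding that losing dorsal lateral septum neurons impairs object-location memory performance at a one-hour delay in male mice. I'd submit the protocol.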